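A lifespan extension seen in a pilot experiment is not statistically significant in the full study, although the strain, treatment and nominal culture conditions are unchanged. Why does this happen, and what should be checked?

Most often the pilot overestimated the effect, because small studies are noisy and lucky results get followed up. Check these in order:

1. Compare effect sizes and confidence intervals. A similar but imprecise estimate suggests low power, whereas a narrow interval around zero argues against a useful effect.
2. Compare controls with historical values, since short-lived pilot controls create an apparent extension.
3. Confirm that the treatment was active, using fresh stock and an independent readout.
4. Look for differences in food batch, actual temperature, density, scorer and censoring.
5. Plot each replicate separately, in case one plate or vial drove the result. If curves consistently separate early and then converge, logrank can miss the difference. Report an early-weighted Wilcoxon test alongside it, labelled post hoc, and confirm in new trials.

If doubt remains, run three independent, blinded trials sized for the smallest worthwhile effect, and analyse them without the pilot.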